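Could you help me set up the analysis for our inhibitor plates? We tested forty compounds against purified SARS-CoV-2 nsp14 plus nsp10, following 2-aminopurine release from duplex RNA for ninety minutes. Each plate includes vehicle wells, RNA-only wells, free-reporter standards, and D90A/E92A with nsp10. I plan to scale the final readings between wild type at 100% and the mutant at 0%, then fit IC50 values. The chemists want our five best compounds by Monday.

Change your zero to the RNA-only wells before fitting anything. Laboratories disagree, for unknown reasons, about whether D90A/E92A is fully inactive. It may slowly release 2-aminopurine when nsp10 is present, yet FRET and gels can show nothing even with ample enzyme. If yours works slowly, your scale will exaggerate inhibition, sometimes beyond 100%.

First, convert every trace using (F − F_RNA)/(F_free − F_RNA), where the references are equimolar intact RNA and free reporter. See whether the mutant departs from the blank.

Second, test any rise before discarding plates for RNase contamination. Run separately purified nsp10, wild type and mutant individually, then as pairs, keeping concentrations matched. Comparable activity in a lone component suggests a contaminant, which could also distort your ranking. Activity requiring both subunits supports catalysis by the mutant, without excluding wild-type carryover. Check that preparation by FRET or gel as well.

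Third, fit IC50 values to linear slopes after any lag, using inhibition = 1 − (v_compound − v_blank)/(v_vehicle − v_blank). Final readings let slow reactions catch up after the vehicle wells have exhausted their substrate, which hides differences between your compounds.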